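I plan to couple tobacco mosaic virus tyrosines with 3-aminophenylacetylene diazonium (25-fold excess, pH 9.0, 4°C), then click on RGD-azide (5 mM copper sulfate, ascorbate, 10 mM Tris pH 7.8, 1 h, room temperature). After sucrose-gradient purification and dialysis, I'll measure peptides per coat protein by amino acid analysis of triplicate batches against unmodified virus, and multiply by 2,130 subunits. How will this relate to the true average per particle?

Your calculation needs both an accurate peptide-to-subunit ratio and rods that still have about 2,130 subunits, so I would check the reagents against each.

The pH 9 buffer could strip subunits from the rod ends, while copper and ascorbate generate radicals that can damage protein and nick RNA. However, substantial alkaline stripping generally needs higher pH or long exposure, and the coupling targets an exposed tyrosine away from the contacts that hold the rod together. Nicked RNA need not break an assembled rod, and the gradient removes free protein and small fragments. A 20% overestimate would require the recovered rods to average about 250 nm instead of 300 nm. I would not expect this chemistry to cause that much shortening, provided the coupling is brief and you collect the main band.

Acid hydrolysis also acts on the viral RNA, converting some purine into glycine, which could look like peptide. Your unmodified virus contains the same RNA per subunit, so this background should subtract out. Free peptide, Tris and sucrose could also disturb the analysis, but thorough dialysis after the gradient should leave little of them.

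The remaining concern is measuring a small addition to a large background. Each subunit already has about 6 glycines, 11 arginines and 18 Asx residues, so one RGD raises them by roughly 17%, 9% and 6%. A 2% analytical error in glycine corresponds to roughly 0.1 peptide per subunit. That is tolerable for the substantial loading expected here, though poor for sparse labelling. Oxidation or ascorbate by-products may consume a little arginine, so give it less weight.

Your figure should approximate the true average per full-length particle, within roughly a few hundred peptides and without a large systematic bias. Normalise to stable residues such as alanine and leucine, avoid tyrosine, and check that the glycine and Asx increments agree.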